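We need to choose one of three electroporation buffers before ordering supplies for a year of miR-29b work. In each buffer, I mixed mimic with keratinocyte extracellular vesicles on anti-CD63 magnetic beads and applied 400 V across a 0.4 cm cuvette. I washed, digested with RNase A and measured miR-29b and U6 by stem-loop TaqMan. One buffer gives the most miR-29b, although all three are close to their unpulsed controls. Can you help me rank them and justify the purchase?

Hold the order, because you may be ranking how well each buffer sticks mimic to beads. Adsorbed duplex partly escapes washing and RNase A, inflating the totals and making pulsed samples resemble controls. Harsher cleanup will not rescue this. Repeat the following in each buffer, paying most attention to step 2.

1. Resuspend washed EV-beads in roughly half the final volume.
2. Before any mimic goes in, block with poly(A) carrier RNA at 25 µg/mL for 5 minutes at room temperature. Do not wash it out.
3. Bring to full volume and add mimic to 10 ng/µL.
4. Apply 0, 400 or 1,200 V, giving 0, 1 or 3 kV/cm. Your present field may be too weak. Use brief pulses, and test each buffer alone for arcing.
5. Transfer straight into 5 mM EDTA to limit aggregation, and leave on ice for 45 minutes.
6. Wash once on the magnet with Tris-EDTA containing 200 µg/mL RNase A. Rotate in a fresh portion for 20 minutes at room temperature.
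7. Extract half now and freeze half in that solution at −20 °C for three days. Freezing can cut background further but may cost about half your U6, so compare before committing.
8. Compute enrichment as E_cargo^ΔCt_cargo divided by E_U6^ΔCt_U6. E is the per-cycle amplification factor, and ΔCt is unpulsed minus pulsed. Pair only samples blocked and stored alike.

Keep unblocked controls to confirm that carrier reduces the unpulsed signal. Also run EV-free antibody beads normalised to a spike-in, remembering that they exaggerate adsorption. Challenge pulsed samples with detergent plus nuclease, since aggregates can imitate loading.

Choose the buffer with a reproducible, field-dependent, detergent-sensitive gain over its control. Look at the size of that gain as well as the ratio, which also rewards low background. Buy a small lot first, because this recipe rests on one cell line, bead type and cargo, and neither elution nor delivery to cells has been established.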